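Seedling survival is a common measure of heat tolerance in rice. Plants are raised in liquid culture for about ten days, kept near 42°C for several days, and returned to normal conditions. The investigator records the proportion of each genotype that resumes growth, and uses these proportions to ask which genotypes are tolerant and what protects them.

Heat every genotype at two relative humidities, one moderate, such as 65%, and one close to saturation. Humidity sets how strongly the assay rewards water retention. In moderately humid hot air, transpiration can exceed uptake until the shoot dies, although the roots stand in ample solution. Saturated air restricts this loss and can therefore improve survival despite reduced leaf cooling. A single humidity leaves drying and direct heat injury confounded.

Choose an exposure that gives partial survival, replenish the solution daily, and count survivors after about ten days of recovery. At each humidity, subtract the reference genotype's survival from that of the test genotype. A smaller difference in moist air implicates water conservation, while a persisting difference points to additional defenses. Confirm the interpretation by following leaf water content and temperature for at least 36 hours.

This expectation rests on limited japonica material and should be verified locally. It need not hold for short shocks, flowering plants or field crops, where cooling may count for more.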